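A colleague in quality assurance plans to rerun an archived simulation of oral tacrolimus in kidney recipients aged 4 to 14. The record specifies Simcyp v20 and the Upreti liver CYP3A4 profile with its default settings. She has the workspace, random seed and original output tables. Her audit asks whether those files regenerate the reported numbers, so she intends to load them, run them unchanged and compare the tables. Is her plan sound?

She should run the workspace exactly as archived, including its flat intestinal CYP3A4 setting.

That setting is a problem when the goal is to predict exposure in children. In v20, default Upreti keeps the gut at the adult level, and it overpredicts oral tacrolimus AUC about twofold in paediatric kidney recipients. Someone making new predictions should start with Upreti in both organs and check both gut settings against observed data, as results differ between labs.

Her task, though, is to match an earlier run. The flat gut was one of its inputs. Replacing it would lower the simulated exposure and create a discrepancy that had nothing to do with the integrity of the archive.

She should open a copy of the workspace in v20 and confirm that the compound, population, dosing, trial design and seed agree with the record. She should then run it, compare AUC, peak and trough with the archived tables, and document the settings and any differences. The plan is approved as written.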